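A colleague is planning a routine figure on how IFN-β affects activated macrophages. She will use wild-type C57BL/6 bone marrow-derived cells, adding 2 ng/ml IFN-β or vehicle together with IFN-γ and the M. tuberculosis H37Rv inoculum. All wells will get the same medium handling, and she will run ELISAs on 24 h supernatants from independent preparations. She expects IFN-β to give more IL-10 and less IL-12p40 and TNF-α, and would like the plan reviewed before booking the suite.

The prediction is sound. The detail worth checking in a plan like this is when the cells first meet the added IFN-β. Given alone at this dose 8 to 12 h ahead of infection, it raises IL-12p40 and, more modestly, TNF-α, although IL-10 still goes up. Reasoning from IL-10 would then give the wrong direction.

Her IFN-β goes in with the inoculum, so that concern does not apply. On this schedule, wild-type cells make more IL-10, and that IL-10 accounts for most of the suppression of the other two cytokines. The expected directions also hold with IFN-γ present.

Her controls suit the question. The vehicle wells receive both bacteria and IFN-γ and are handled like the treated wells, which leaves IFN-β as the only difference. She should calculate a treated-to-vehicle ratio for each cytokine within each preparation, then summarize across preparations. Extra pretreatment wells would address a question that her figure does not ask.

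She should keep her hypothesis, book the suite and run the experiment as written.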